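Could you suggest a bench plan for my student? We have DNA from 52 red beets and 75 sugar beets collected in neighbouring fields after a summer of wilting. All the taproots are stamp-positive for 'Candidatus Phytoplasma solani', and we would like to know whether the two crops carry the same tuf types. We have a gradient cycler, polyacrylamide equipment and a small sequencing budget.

Most people would run Tuf1f/Tuf1r, nest with fTufAy/rTufAy and cut with HpaII. That may leave close to half your sugar beets untyped, and red beets may fare worse, leaving little to compare.

Start with that PCR, but have a second system ready. If a sample lacks a strong 940 bp band, your student should amplify its original DNA with fusAF1/tufBR1 and then semi-nested fusAF2/tufBR1 before considering any repeats. Optimise annealing on a known positive with your gradient block. Expect most failures to amplify, though experience with red beet is slight, so check a handful early.

Digest one aliquot of every product with HpaII at 37°C and another with TaiI at 65°C, which exposes tuf-d that would otherwise be scored as tuf-b. Use 8% polyacrylamide with tuf-a, tuf-b and tuf-d controls for each primer system, since product sizes differ.

Spend the sequencing budget on representative genotypes, random checks from each field and tuf-b subtyping. Report each system's yield by crop, keeping unresolved roots as partial genotypes.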